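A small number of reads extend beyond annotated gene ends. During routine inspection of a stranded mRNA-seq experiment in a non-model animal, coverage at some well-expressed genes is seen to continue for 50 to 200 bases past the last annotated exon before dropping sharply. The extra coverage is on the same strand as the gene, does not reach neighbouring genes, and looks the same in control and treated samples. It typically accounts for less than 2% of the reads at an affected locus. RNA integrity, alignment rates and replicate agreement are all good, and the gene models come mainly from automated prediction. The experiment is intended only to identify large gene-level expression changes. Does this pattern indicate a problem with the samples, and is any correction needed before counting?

No, the samples are fine, and no correction is needed for your purpose. This is what slightly underannotated 3' UTRs look like. Automated gene prediction often stops short of the true transcript end, and the sharp drop in coverage probably marks the real cleavage and polyadenylation site. Transcriptional readthrough would usually trail off gradually over a much longer distance.

Missing less than 2% of a gene's reads has a negligible effect on statistical power, and because the fraction is the same in control and treated samples, it cancels out of the fold change.

You can proceed as usual:

1. Count reads over exons with featureCounts or a similar tool, using the same annotation for every sample.
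2. Confirm that the strand setting matches the library. Most dUTP kits are reverse stranded, which is -s 2 in featureCounts.
3. Analyse the raw counts with DESeq2 or edgeR.

Avoid adding a fixed extension to every gene, as it gains very little and can create overlaps with neighbours. Refining the gene ends would become worthwhile if you later used 3' tag or droplet single-cell sequencing, where reads concentrate at transcript ends, or studied UTR regulation. Your current alignments could then be used to improve the models with StringTie.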